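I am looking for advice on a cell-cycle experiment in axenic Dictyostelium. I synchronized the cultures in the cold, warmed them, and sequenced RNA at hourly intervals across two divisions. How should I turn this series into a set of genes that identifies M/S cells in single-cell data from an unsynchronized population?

After cold release, the M/S transcripts typical of unperturbed cells tend to peak ahead of the second division, whereas the sharper first division ends amid peak G2 growth expression. Anchoring on that first wave can therefore invert your signature. Set aside hours 0–2, and choose genes that peak at about 5–7 hours and are significantly higher then than at about 3 hours. These windows rest on little evidence, so confirm that markers of your single-cell cytokinesis cluster are enriched among genes peaking at 5–7 hours, and shift the window if necessary.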